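A platelet on coated glass can lose half its pulling force and keep its shape. Mild inhibition of the motor protein myosin leaves its outline and internal fibres looking almost normal, probably because building them takes little motor activity. An outcome that demands only a fraction of some capacity says little about the remainder.

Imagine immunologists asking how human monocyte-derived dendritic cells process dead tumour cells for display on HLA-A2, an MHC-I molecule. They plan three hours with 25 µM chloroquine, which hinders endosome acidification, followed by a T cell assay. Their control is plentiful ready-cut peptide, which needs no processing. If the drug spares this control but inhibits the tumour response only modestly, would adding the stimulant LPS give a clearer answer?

Before sharpening that contrast, consider how undemanding the control is. When a little capacity yields the full result, much can vanish unseen. The peptide response is the platelet's shape, and the supply of HLA-A2 is its force. Plentiful peptide probably satisfies T cells even with fewer display molecules, whereas the trickle from digested tumour cells does not. A display problem would then be mistaken for a processing problem.

Chloroquine at this dose and duration can in fact lower surface HLA-A2 while the control stays normal, although the evidence is slight and the contribution to inhibition unknown. The next step is therefore to stain HLA-A2 on treated and untreated cells from each donor. If it falls, the route should come from drugs that preserve it, such as the proteasome inhibitors epoxomicin (0.25 µM) and MG132 (10 µM). LPS can itself make presentation proteasome-dependent through its receptor, TLR4, so add it alongside antigen, at 100 ng/ml, in a separate arm with its own staining and its own conclusion.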